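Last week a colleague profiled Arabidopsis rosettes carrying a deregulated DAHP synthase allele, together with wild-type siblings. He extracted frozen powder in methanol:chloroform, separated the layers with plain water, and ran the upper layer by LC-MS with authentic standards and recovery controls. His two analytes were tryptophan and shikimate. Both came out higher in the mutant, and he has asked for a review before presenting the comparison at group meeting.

The preparation is sound for this purpose. Water partitioning causes trouble when phenylalanine or its labile precursors are being measured, because accumulated arogenate breaks down to phenylalanine and inflates it. That job calls for pH 10 buffer, an alkaline extract and chromatography that separates the pair.

He measured only tryptophan and shikimate. The breakdown produces neither, and both can be measured after either extraction, so nothing needs repeating. He should normalise to fresh weight, compare genotypes across biological replicates, and present the increases as measured.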